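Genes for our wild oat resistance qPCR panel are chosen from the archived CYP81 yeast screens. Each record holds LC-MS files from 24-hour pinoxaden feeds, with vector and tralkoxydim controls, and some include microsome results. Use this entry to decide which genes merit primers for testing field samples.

1. **Rescore the medium for de-esterified pinoxaden's carboxylic acid product, [M+H]+ 347.160.** Limited evidence favors it at 24 hours. Irreversible oxidation can erase the alcohol (333.181) despite yeast reductases, so scoring only alcohol could exclude useful genes.
2. **Keep genes whose acid exceeds vector background and is confirmed by fragmentation.** Even small peaks support hydroxylation.
3. **Exclude a gene as inactive only after testing both cultures and microsomes.** Enzymes silent in microsomes may yield acid in cells, while cultures that oxidize tralkoxydim can still miss other activities.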